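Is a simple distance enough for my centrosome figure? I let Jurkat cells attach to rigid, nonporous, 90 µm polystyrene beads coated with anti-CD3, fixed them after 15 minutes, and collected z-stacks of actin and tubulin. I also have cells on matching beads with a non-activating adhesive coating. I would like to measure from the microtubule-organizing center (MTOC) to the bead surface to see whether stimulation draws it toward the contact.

Best answer: Measuring MTOC-to-bead distance is standard, and its weakness is that it assumes the bead is outside the cell. Jurkat cells can efficiently swallow 4.5 µm anti-CD3 beads, which may then lie beside the MTOC without a surface synapse. That is a reason to move such experiments onto flat glass.

Your beads, however, are 90 µm across. A cell of 10–12 µm cannot enclose one and meets it as an almost flat wall. Go ahead with your measurement.

Use randomly chosen fields and score every attached cell, aiming for at least 70 per coating. Find the MTOC in three dimensions and measure its shortest distance to the bead surface. This equals its distance from the bead's center minus that bead's radius. Confirm in two perpendicular side views that it lies over the middle of the contact.

Choose any cutoff from the distribution on your non-activating beads. Because activated cells spread and flatten, also divide each distance by cell height, measured outward from the bead. A shift toward smaller values then supports polarization.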